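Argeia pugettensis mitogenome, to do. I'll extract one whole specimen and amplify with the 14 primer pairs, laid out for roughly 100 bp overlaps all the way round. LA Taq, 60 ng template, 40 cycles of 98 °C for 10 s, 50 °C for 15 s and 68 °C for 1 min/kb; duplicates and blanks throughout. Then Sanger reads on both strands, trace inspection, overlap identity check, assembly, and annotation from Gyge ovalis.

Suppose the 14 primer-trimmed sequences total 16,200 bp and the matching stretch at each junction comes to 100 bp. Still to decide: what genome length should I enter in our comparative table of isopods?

The length depends on whether every junction is a real overlap, since a circle built from PCR fragments could conceivably skip a segment and appear to lack genes. An unamplified stretch between fragments, however, would leave ends that fail to match. False closure would need a nearly identical repeat of about 100 bp at just the right positions, or a deletion within an amplicon. Repeats in the control region make that possible, but nothing here suggests it, and a sizeable deletion should show as an unexpectedly short product or a disagreement between duplicates.

The reagents are also unlikely to manufacture those matches. Primers impose their own sequence on the product ends, and LA Taq can add a terminal A, but primer trimming removes both. Your matching stretches therefore come from the template. Occasional polymerase substitutions over 40 cycles do not alter the length and are largely invisible in directly sequenced products.

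Extracting a whole bopyrid could bring along some shrimp host DNA, which the permissive 50 °C annealing might allow to amplify. A host fragment would be far too divergent to match its isopod neighbours over 100 bp at both ends, though, so your overlap check would expose it.

A circle of 14 fragments has 14 junctions, including the one joining the last fragment to the first, and each overlap has been counted twice. Subtract 1,400 bp from 16,200 bp and enter 14,800 bp, which is a reasonable size for an isopod mitogenome.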